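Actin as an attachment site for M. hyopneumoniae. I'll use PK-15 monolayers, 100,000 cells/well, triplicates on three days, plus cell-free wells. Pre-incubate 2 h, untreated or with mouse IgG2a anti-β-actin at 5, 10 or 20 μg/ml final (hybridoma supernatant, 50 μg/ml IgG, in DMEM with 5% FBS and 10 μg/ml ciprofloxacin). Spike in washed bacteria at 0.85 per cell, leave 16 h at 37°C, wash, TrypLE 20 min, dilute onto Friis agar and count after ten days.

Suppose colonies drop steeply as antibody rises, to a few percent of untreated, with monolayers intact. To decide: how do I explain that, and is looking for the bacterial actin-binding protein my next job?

Reaching 5, 10 and 20 μg/ml from a 50 μg/ml stock makes the wells 10%, 20% and 40% supernatant. They therefore also contain **1, 2 and 4 μg/ml ciprofloxacin**, while untreated wells get none. Nothing is washed out before the bacteria go in, so exposure lasts 16 h.

Fluoroquinolones are active against mycoplasmas, and susceptible M. hyopneumoniae is typically inhibited at roughly 1 μg/ml or less. Colony counts require survival as well as attachment, so the drug alone could give a steep, dose-dependent fall while leaving monolayers intact.

Could IgG2a reduce adherence nonspecifically? A near-total block at 20 μg/ml or less is implausible. A purified isotype control would also mislead me here, because it would lack the drug and make the effect look actin-specific.

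I need to remove the ciprofloxacin by protein A/G purification or thorough buffer exchange, then repeat alongside an identically prepared isotype control. I'll also test antibody-free hybridoma medium at 10%, 20% and 40%, and count viable bacteria from unwashed cell-free wells after 16 h with each preparation. Actin would be implicated if clean anti-actin lowered attachment relative to the isotype without lowering viability.

The drop is most likely ciprofloxacin carryover and says nothing yet about actin. My next job is the antibiotic-free repeat, and the search for a binding protein waits on that result.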